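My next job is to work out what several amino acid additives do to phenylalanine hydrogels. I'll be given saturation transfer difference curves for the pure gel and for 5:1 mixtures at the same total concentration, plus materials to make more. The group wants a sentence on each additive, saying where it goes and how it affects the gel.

I can't infer displacement from weaker phenylalanine STD, since that accompanies stiffer, softer and unchanged gels. An additive showing STD might be joining the fibres. I first need additive-free gel at the mixtures' phenylalanine concentration, so I can compare initial STD slopes and dissolved phenylalanine, integrated against a coaxial standard. A lower slope without extra dissolved gelator would make net displacement unlikely. Then I'll look for rigid additive by wet-gel carbon-13 cross-polarisation magic angle spinning, check for crystals by diffraction, and take each stiffness verdict from rheology.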